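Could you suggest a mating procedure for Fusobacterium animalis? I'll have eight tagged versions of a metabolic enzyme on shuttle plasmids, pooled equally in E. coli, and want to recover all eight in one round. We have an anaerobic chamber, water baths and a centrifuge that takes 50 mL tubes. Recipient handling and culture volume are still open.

Recovering a full set makes efficiency matter far more than it does for a single clone. Stressing a recipient can raise it, but which stress works has to be learned for each organism. If you default to the water bath, you will probably stay at this species' baseline of one transconjugant per 10 to 100 million cells, and a small culture could leave several tags unrecovered.

Use 12% ethanol for 15 minutes, on the recipient only, and wash before combining the cultures. In the one strain with evidence, this roughly quadruples efficiency, whereas 15 minutes at 42°C has no significant effect. The reason is unknown, so try both beside untreated cells first, and shorten the exposure if survival is poor.

Eight constructs call for about 41 independent transconjugants. Grow enough culture for at least four billion viable recipients, and genotype colonies until every tag is found.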